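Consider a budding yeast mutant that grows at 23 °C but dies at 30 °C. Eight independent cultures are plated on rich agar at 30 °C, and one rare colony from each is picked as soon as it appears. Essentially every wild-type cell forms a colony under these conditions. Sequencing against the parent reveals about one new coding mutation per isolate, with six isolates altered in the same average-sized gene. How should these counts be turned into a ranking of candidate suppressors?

A mutation's representation among isolates is proportional to its rate of appearance multiplied by its chance of being recovered. Recovery can rise because the mutation relieves the defect, or because it improves any cell's performance in the assay. The second route matters in sustained competitions, such as expansion through soft agar, and detecting it requires wild type selected in parallel.

Here recovery means founding a colony, and wild type already does so with probability near one. General improvement has nothing to add, so excess recurrence points to rescue and ordinary counting applies.

Let M be the total number of new coding mutations after subtracting parental variants. A gene occupying a fraction q of coding DNA expects λ = Mq chance hits. For small λ, the Poisson probability of at least k hits is approximately λ^k/k!.

With M = 8, q = 1/6,000 and k = 6, this is about 10^−20, and it remains negligible after multiplying by 6,000 genes. Rank that gene first, rebuild an allele in the parent, and test growth at 30 °C.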